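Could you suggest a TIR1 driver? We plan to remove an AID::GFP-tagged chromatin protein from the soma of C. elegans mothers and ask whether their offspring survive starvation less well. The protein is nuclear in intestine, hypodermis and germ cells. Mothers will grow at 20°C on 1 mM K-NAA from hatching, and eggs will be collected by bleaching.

Your design needs a tool that spares one tissue. Such tools can reach cells where nobody checked them, and the intended cells then get the credit. In flies, a "brain" driver can raise sleep and then lower it, with the drop probably coming from nerve cord neurons that it also labels.

Your unintended cells would be the germ line. Losing the protein there could alter eggs directly, and you would report a message from the mother's soma.

The obvious choice, eft-3p::TIR1 with the unc-54 3′ UTR, can strongly deplete germline targets under your treatment, probably through weak TIR1 expression there. Labs differ on this, so measure germ-cell GFP for any driver, with and without auxin, against tagged worms lacking TIR1. Start with intestinal ges-1p, and compare it with germline-only sun-1p. Attribute the offspring's phenotype to the maternal soma only if it appears while germline protein is preserved.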